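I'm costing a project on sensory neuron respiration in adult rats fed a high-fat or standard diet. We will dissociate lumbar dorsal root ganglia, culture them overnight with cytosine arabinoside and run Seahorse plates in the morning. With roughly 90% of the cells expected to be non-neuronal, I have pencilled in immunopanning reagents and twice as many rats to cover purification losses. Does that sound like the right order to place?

The non-neuronal cells in these overnight cultures consume little oxygen when assayed with most neurons removed, despite their numbers. The neurons presumably owe their outsized contribution to their large size. A few extra wells may therefore save you both the panning and the additional rats.

From the first animals on each diet, seed several spare wells. Shortly afterward, wash these repeatedly with medium, which carries off the loosely attached neurons. Assay washed and untouched wells on one plate the following morning, then stain with NeuN and DAPI. Total nuclei minus neurons gives the non-neuronal count. For each diet, estimate:

Non-neuronal share = washed rate × (non-neuronal count in untouched wells ÷ non-neuronal count in washed wells) ÷ untouched rate.

Stay with mixed cultures if that share is too small to produce the diet effect. Express respiration per nucleus and check that neuron percentages match between diets, since 8% against 10% would by itself look like a deficit of about a fifth.

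Order the stains, spare plates and enough rats for unpurified cultures, and move immunopanning to a contingency line.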